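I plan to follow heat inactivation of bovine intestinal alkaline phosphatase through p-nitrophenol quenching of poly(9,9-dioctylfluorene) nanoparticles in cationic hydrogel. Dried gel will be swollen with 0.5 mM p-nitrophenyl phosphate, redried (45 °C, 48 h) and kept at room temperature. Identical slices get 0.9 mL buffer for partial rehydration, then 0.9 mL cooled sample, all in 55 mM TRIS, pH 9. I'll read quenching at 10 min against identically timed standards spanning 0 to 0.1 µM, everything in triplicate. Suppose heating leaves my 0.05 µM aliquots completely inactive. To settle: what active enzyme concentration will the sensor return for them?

The sensor will return approximately 0 µM active enzyme, within the scatter of the zero standard. Report this as below the detection limit, since individual readings may fall slightly either side of zero.

Quenching above the blank requires extra p-nitrophenol, which at pH 9 absorbs near 405 nm and overlaps the polyfluorene's excitation and blue emission. Completely inactive phosphatase produces none, and 0.05 µM denatured protein is too dilute to absorb or scatter appreciably.

Could fluorescence fall anyway and be mistaken for activity? The partly rehydrated gel may keep swelling, the polymer may bleach slightly, and some substrate may hydrolyse during drying and storage. To produce a false concentration, however, these changes would have to be larger in the sample slices than in the standards. Both use identical slices, volumes, buffer and timing, and the aliquots are cooled before addition. Any such fall therefore appears in the zero standard too, and the calibration assigns it to 0 µM. Uncatalysed hydrolysis is also slow enough that most of the substrate should survive drying, leaving the standards able to respond.

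The heated triplicates should thus match the zero standard at 10 min, while unheated aliquots should read near 0.05 µM.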